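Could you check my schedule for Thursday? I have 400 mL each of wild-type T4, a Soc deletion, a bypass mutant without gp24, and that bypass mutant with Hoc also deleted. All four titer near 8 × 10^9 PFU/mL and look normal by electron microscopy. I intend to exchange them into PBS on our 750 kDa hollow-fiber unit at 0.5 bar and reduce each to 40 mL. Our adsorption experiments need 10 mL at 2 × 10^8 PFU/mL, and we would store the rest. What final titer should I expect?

A quick estimate of 8 × 10^10 PFU/mL for every strain would wrongly count all retained phage as alive. T4 without both gp24 and Hoc can be inactivated during hollow-fiber processing even at your pressure. Normal micrographs do not rule this out, and neither does Hoc's reputation for being dispensable.

1. Take the double mutant off the cartridge schedule and use size exclusion. Equilibrate Sepharose 4B in PBS, run it by gravity, and pool the void-volume peak. Divide large loads among several runs.

2. Titer the pool. You need 2 × 10^9 PFU in total and can tolerate a fortyfold drop in titer, so concentration is probably unnecessary. If you fall short, grow a richer lysate. Try precipitation or centrifugal concentration only on an aliquot first.

3. Pilot any strain you still want to filter beside wild type, saving most of its lysate. Match the planned pressure, flow and number of pump passes. Leave an unpumped sample in PBS for the same time.

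4. Plate replicates of the input, exchanged material, concentrate, permeate and unpumped sample that day.

5. For each stage, calculate recovery = (output titer × output volume)/(input titer × input volume). If 400 mL became 40 mL at the original titer, you would have lost 90%.

6. Trace any shortfall. Plaques from the permeate indicate leakage, and phage in a system rinse indicate holdup. A decline without pumping points to buffer or temperature. Any remaining loss peculiar to the mutant suggests mechanical damage.

7. Commit a full batch only after repeated pilots give enough infectious phage. Keep both bypass strains cool and near neutral pH, and retiter before measuring adsorption.

The evidence is thin, and the idea that Hoc braces the head is unproven. No safe pressure is known, so let the pilots set your expected titer for each strain.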